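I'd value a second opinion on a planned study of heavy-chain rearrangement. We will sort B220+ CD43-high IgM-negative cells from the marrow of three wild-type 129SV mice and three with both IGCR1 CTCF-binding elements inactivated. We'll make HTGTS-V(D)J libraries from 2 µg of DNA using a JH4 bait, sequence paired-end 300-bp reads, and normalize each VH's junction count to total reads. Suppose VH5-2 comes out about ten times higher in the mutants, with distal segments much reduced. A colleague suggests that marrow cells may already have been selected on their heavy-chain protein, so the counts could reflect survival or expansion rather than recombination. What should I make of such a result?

I'll start with what selection would have to do. Heavy-chain protein is tested through the pre-B-cell receptor, and most of the resulting expansion occurs as cells lose CD43. A B220+ CD43-high IgM-negative gate therefore captures mainly pro-B cells before that expansion. Some early pre-B cells will slip in, since surface IgM staining does not exclude cytoplasmic heavy chain, so the concern is reasonable.

Could those cells produce a tenfold difference? They would have to dominate the mutant sample and strongly favour VH5-2. Yet VH5-2, also called VH81X, often makes heavy chains that pair poorly with surrogate light chain, so it tends to be selected against. The mutation also leaves its coding sequence unchanged. I can see selection shifting the ratio somewhat, but hardly creating it. The libraries offer a direct check, because nonproductive junctions cannot be selected for their own protein, although they can travel with a productive second allele.

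I also wonder about the denominator, since a large rise in one segment can depress the shares of others. That would matter most if I divided by VH junctions alone. Total reads also include DJH and unrearranged bait sequences, which cushions the effect, although it still doesn't give an absolute rate per cell. I would therefore be more careful about the exact size of the distal reduction than about the shift towards proximal usage.

I would take the result as good evidence that IGCR1 normally restrains proximal VH recombination and supports use of distal segments. That fits the loss of a CTCF barrier, which gives the recombination centre much readier access to VH5-2. Go ahead as planned, and report productive and nonproductive junctions separately, along with VDJH-to-DJH ratios. I expect the VH5-2 excess to persist among nonproductive joins, which would largely answer your colleague.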